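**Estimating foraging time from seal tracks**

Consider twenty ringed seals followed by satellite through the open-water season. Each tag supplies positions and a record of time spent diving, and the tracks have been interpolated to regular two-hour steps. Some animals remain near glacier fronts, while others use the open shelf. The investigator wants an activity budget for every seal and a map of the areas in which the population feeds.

The conventional analysis pools the animals in a hidden Markov model with two states, search and transit. Its weakness is that a seal casting widely for scattered prey fits neither, and is often recorded as commuting. The resulting undercount can be trivial in one individual and reach tens of percent in another. Shelf seals could thus seem to forage less merely because they search more widely.

The remedy is to fit a second pooled model with focused search, broad search and transit, ordered by increasing step length and straightness. Assign non-diving and unreliable intervals to known states beforehand, and fit both models from about 25 starting points, with gamma steps and zero-mean wrapped Cauchy angles.

Judge the models chiefly on their mapped tracks, because BIC leans towards extra states. Adopt three when the middle state takes up coherent winding stretches and transit becomes purely fast and directed. Otherwise retain two. Present each kind of search and their sum for every animal, noting which contrasts depend on the model. Tracks alone cannot establish feeding, and rest near haulouts can resemble search.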